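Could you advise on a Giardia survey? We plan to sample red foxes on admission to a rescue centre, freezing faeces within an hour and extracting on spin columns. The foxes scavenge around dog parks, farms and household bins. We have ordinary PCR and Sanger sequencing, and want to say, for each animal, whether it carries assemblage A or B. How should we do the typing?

Degraded DNA is the usual fear with wildlife samples, but your prompt freezing should take care of it.

The harder part is declaring something absent from a possible mixture. It is natural to seek two matching tests, yet tests built on one principle tend to overlook the same things. When antibodies are used to map where a protein sits on DNA, a second such map misses many of the same sites, possibly because other machinery obstructs both.

Your foxes could pick up several assemblages, and every PCR must copy them from one pool. If your assays all favour the dog types, you will undercount zoonotic carriers. In pets, 18S and β-giardin assays both often miss B, probably through preferential amplification, so clean, matching sequences do not exclude it. I would suspect the same in foxes, although it needs checking.

First try your assays on known mixtures of A or B with C or D, in fox faecal extract. Screen with 18S, then run both β-giardin and glutamate dehydrogenase on every positive, even when early results agree. The last often fails to amplify, but can find B that the others miss. If your mixtures expose a gap, try assemblage-specific PCR.

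Record "yes" for a reliable A or B at any locus. Write "none detected" only when assays able to reveal both have worked on that fox, and leave the rest undetermined, including those with only matching dog-type 18S and β-giardin sequences.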